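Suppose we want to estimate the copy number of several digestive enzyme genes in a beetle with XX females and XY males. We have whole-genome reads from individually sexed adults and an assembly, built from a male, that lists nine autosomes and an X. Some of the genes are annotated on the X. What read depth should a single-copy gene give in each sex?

Reads accumulate roughly in proportion to DNA copies, whatever name the assembly gives them. Autosomes have two copies, so define d as an animal's local depth divided by its autosomal depth, giving d ≈ copies/2. Let R be mean female d divided by mean male d.

Autosomal or pseudoautosomal sequence gives R = 1/1 = 1. X-specific sequence gives R = 1/0.5 = 2. But the assembled male also carried a Y, for which R = 0/0.5 = 0. Baselines taken from labels omit this third case. It occurs in tree shrew TS_3.0, where a megabase-scale block labelled X is male-only, likely misassembled Y. Our beetle may or may not be affected, but depth assigns linkage in insects too.

It follows that R must be calculated in windows, since averaging dilutes a small block, and that zeros must stay in. Mismapped reads raise female depth, so start with R below about 0.3 as candidate Y. They can push true Y above that value as well. Confirm candidates by male-specific PCR, set misplaced genes apart, and give the remainder the baseline their local depth supports.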